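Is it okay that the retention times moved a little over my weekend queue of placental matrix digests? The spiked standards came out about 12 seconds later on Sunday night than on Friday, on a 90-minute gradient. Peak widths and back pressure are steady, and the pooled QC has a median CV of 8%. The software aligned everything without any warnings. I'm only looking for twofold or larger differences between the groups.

Yes, that's fine. Twelve seconds is about 0.2% of a 90-minute gradient, which is ordinary drift for a weekend queue and well within what alignment software handles. Small changes in room temperature, slight evaporation of the mobile phase and the column settling in with use can all move peaks that much.

Your other checks agree. Steady peak widths and back pressure suggest that the column is healthy, and a median CV of 8% in the pooled QC means that technical variation is small next to a twofold difference. Variation between placentas and between preparations will matter far more than this shift, so there is no need to rerun anything or add a correction.

Go ahead with your usual normalization and group comparison, using the aligned data as they are. If you make a PCA plot along the way, include the pooled QC injections, since their clustering is an easy way to show a reviewer that the run was stable.

For the next queue, keep the same method, with the groups randomized across the run order and a pooled QC every eight to ten samples. Note the 12 seconds in the instrument log as a baseline. I would only investigate if shifts grew to a minute or more, or came with broadening peaks, changing pressure or falling identifications.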